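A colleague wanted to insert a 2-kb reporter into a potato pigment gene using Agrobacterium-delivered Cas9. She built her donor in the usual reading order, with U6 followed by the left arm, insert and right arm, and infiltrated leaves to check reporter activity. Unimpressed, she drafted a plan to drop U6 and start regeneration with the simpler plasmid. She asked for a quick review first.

Her check covers only one placement. U6 can be ineffective on the left yet improve knock-in severalfold from the right, while a promoterless donor may produce no stable lines. She should build a version with U6 outside the right arm, reading backward, before dropping or replacing the promoter. She should then infiltrate all three donors with identical nuclease and guides, normalize two-day activity to the promoterless donor across at least three independent experiments, and regenerate with the best. The better end in potato is not established.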